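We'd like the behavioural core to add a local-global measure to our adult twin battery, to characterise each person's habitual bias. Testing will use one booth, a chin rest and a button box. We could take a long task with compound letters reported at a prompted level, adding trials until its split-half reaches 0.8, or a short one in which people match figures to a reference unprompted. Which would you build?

Viewing distance often causes concern because apparent size affects bias, but your chin rest takes care of that. More troublesome is accepting a method because it agrees with itself under unchanged conditions, when a shared influence can push every repeat the same way. Simulations of ring peptides, for instance, can unanimously return a wrong shape because all are trapped by one barrier.

Your trials would all share the twin's state that hour, and you could mistake its effects for lasting differences between siblings.

We would build the matching task. Prompted-letter bias retests at only 0.3-0.4 even when lengthened, probably because of those states. Matching can lose on split-half and still win on retest, at around 0.7 for preference and, less certainly, reaction time. We suggest interleaving 32 free-choice and 32 single-match trials, piloted twice a week apart. A weak split-half at that length is too noisy to bound reliability, even corrected, so if retest equals or beats it, we would keep the score and add trials.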